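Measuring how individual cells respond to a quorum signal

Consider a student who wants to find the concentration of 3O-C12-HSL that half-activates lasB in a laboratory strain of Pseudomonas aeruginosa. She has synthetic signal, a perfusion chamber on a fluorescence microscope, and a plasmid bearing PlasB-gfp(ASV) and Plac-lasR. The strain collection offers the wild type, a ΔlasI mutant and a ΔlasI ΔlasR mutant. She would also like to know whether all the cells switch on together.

The usual first attempt is to take the double mutant, add up to 1 µM signal, and image an hour or two later. This can yield no response at all, because Plac-lasR may supply no detectable LasR activity in *P. aeruginosa*. The absence of LacI does not ensure adequate expression, and a fluorescent wild type may be using its own receptor.

1. **Establish the receptor source.** Work in ΔlasI with chromosomal lasR intact. Expose both reporter-carrying mutants to solvent and to 1 µM signal for about six hours. If only ΔlasI responds, regard LasR as chromosomal. Should a lasR deletion be essential, express lasR from a promoter validated in that host and retest.

2. **Measure reporter decay.** Wash induced cells into nutrient-free, signal-free buffer and fit F(t) = A·exp(−kt) + background. Despite the degradation tag, the half-life, ln(2)/k, can be around six hours. With constant production and growth rate µ, the half-time to steady state is ln(2)/(k + µ).

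3. **Set the endpoint.** Begin with uninduced exponential cells, since resetting can take over half a day. Image for at least six hours and choose the endpoint from both low and high doses. Weakly stimulated cells turn on later, so early scoring understates sensitivity.

4. **Locate the range.** Midpoints can lie anywhere from around ten to hundreds of nanomolar, so 1 µM may not saturate. Run a solvent control and log-spaced doses from about 1 nM to at least 10 µM. Confirm a plateau, then sample closely around the observed midpoint.

5. **Record the whole response.** Report intensity as well as fraction ON, which saturates sooner. Measure growth at every dose, because slower division dilutes GFP less.

The receptor and timing cautions rest on narrow evidence, and results elsewhere are mixed. Lac promoters work in some *Pseudomonas* constructs, and faster growth should shorten the delays, so check each host and plasmid under your own conditions.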